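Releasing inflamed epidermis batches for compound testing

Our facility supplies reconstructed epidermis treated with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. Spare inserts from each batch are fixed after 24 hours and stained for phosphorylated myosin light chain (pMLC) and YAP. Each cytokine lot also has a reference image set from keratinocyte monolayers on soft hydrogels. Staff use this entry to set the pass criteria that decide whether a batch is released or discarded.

1. Never require tissue pMLC to rise. These cytokines increase it in monolayers, even on compliant gels, yet can reduce it after stratification. A hydrogel-derived threshold could discard good batches.
2. Inspect untreated inserts first. Look for mainly basal phospho-Ser19 staining and continuous suprabasal phospho-Thr18/Ser19 outlines, because a loss is interpretable only against a sound baseline.
3. Derive acceptance ranges from independent tissue batches. Divide treated by untreated mean epidermal intensity after background subtraction, anticipating values below 1 and broken outlines. No standard fold change exists, and the evidence is thin, so verify the direction for each cell line.
4. Require induction of IL-8, CCL20 or IL-36γ, plus a pMLC increase in parallel monolayers. These distinguish a responding batch from one given inactive cytokines.
5. Record YAP localization and junction integrity separately. Nuclear entry and junction breakdown occur in both formats, so finding them beside dim pMLC is no reason to fail a batch.
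6. Revalidate whenever the stimulus or timing changes, since the direction may change too.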